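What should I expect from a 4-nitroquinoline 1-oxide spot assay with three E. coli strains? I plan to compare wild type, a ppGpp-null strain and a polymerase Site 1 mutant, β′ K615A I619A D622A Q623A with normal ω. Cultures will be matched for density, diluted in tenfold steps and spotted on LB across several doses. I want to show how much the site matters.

People will warn that the null needs amino acids, but LB supplies them.

A subtler question is whether a handful of substitutions can stand for complete loss. If they spare enough contacts, the ligand can go on acting and the site looks unimportant. That probably explains the mild phenotype of the older R362A R417A K615A ωΔ2–5 allele, which keeps most of the guanine pocket.

Your substitutions dismantle that pocket. I619 packs against guanine, D622 and Q623 recognize its pairing edge, and K615 contacts the backbone. Binding to this mutant's elongation complex is too weak to fit, and your organism and agent are ones for which its behavior is established.

Run it as planned. Expect wild type to grow furthest down the dilution series, with the mutant fading nearly as early as the null, and read that as a major role for Site 1.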